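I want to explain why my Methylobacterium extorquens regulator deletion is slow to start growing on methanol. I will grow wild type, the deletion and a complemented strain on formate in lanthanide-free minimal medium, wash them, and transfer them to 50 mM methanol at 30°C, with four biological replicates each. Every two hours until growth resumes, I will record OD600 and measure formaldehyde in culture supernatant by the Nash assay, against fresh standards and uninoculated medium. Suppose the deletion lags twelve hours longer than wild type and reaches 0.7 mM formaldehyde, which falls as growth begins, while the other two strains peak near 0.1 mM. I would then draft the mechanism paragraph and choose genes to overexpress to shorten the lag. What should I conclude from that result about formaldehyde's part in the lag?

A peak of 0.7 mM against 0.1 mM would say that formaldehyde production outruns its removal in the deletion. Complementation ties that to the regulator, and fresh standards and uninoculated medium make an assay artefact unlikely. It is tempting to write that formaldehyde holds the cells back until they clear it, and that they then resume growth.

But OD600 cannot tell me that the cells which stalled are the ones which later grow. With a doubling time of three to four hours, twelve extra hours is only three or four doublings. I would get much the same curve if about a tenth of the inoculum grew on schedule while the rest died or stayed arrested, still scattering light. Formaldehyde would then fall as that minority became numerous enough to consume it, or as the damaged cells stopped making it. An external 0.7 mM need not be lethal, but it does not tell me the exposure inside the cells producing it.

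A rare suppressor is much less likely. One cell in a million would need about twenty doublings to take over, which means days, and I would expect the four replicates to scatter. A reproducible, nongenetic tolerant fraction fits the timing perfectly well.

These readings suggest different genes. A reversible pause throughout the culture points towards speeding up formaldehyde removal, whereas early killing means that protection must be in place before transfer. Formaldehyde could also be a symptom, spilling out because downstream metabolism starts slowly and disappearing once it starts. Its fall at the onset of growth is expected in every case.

Before choosing among these, I need to ask whether the mutant cells actually contain more formaldehyde than wild type. Everything I plan to assay has already left them. A high reading could be overflow from a toxic internal pool, or it could be leakage from cells whose pool is normal and whose real trouble is lost carbon. Overexpressing detoxification genes in the second case risks treating a problem they do not have.

For now I would report increased release, with no claim of internal buildup or toxicity. I will rerun the time course with enough cells to assay lysed, thoroughly drained pellets alongside the supernatants, and compare formaldehyde per unit cell volume across the three strains. Viable counts from the same samples will show whether the flat OD hides killing or a growing minority. Excess internal formaldehyde together with a drop in counts would support toxicity, whereas normal internal levels and steady counts would favour carbon loss. I will draft the mechanism and choose genes once I have that comparison.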